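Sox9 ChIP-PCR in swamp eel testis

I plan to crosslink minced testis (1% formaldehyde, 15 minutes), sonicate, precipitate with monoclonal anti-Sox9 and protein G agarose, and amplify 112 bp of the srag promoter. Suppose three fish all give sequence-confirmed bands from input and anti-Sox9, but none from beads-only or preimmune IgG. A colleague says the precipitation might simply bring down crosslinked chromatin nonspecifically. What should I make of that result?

Your colleague's mechanism is real, so consider what each step could contribute. Formaldehyde can trap bystander DNA, mincing and sonication can leave sticky debris from chromatin-rich testis, and agarose, protein G and tube walls can carry it through the washes. However, all of these act equally in your beads-only sample, while preimmune IgG adds the general stickiness of an antibody. Contaminated buffers or carrier DNA would likewise affect the controls. To explain your result, background would have to favour the anti-Sox9 tube in all three fish. With matched chromatin, antibody amounts, washes and cycle numbers, that is unlikely. Unusual stickiness of this particular monoclonal remains possible, but nothing here points to it.

Crosslinking and sonication also set what the band means. Fifteen minutes in 1% formaldehyde is ordinary fixation, but it can capture Sox9 held through a partner protein, and the precipitated fragments will typically span several hundred bases. That limits resolution to the neighbourhood of your 112 bp amplicon without undermining association with the promoter.

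I would take the result as good qualitative evidence that Sox9 associates with the srag promoter region in testis, assuming the antibody recognises eel Sox9. Your two negative controls reasonably answer the general objection of nonspecific precipitation. Running qPCR on the same DNA against a distant unbound region would put a number on the enrichment, while direct binding to a particular motif, or regulation of srag, would be separate claims needing their own experiments.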